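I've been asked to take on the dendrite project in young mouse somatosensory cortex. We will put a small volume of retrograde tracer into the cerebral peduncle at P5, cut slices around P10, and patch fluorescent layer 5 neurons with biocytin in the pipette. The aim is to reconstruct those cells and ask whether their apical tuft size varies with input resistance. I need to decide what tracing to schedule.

My first thought is whether one small injection leaves too much unlabeled. It does miss neurons, including essentially all those born at E12.5. That would matter if I were calling everything dark intra-telencephalic and comparing birth dates between classes, because those early cells would acquire an identity I had no evidence for.

Here, though, every neuron in my dataset will be fluorescent before I patch it. The tracer is direct evidence that its axon reaches the peduncle, and I am assigning nothing to its unlabeled neighbors. Subcortical tracing is the right way to identify these extra-telencephalic cells. Filling the callosum would add an injection without informing any measurement I need.

My effort should go into confirming the injection site in each brain, photographing the tracer in each soma before recording, and choosing cells whose apical dendrites remain within the slice. I'll describe the sample as peduncle-labeled layer 5 neurons, since that is the population I am drawing from.

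I'll schedule the peduncle injection alone and go ahead with recording and reconstruction.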